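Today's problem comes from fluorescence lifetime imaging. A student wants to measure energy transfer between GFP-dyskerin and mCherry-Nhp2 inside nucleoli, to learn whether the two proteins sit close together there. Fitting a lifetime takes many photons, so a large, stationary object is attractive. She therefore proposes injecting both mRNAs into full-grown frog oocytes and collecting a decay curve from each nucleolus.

She should use embryos, and confirm that both fusions accumulate before fitting any lifetimes. An oocyte's nucleoli were assembled before her proteins were made. Tagged Nhp2 can join them, but tagged dyskerin shows no detectable accumulation, probably because the resident copies rarely give up their places. Her donor photons could therefore come largely from unincorporated protein, and a lack of energy transfer would say little about the native complex. Dividing embryonic cells keep building complexes, and tagged dyskerin does reach high local levels in their nucleoli.

She can start with 100–500 pg of mRNA at the one- or two-cell stage, reduce it to the lowest usable dose, and image after gastrulation. Fibrillarin provides a positive control. For each fusion expressed alone, she should divide background-corrected nucleolar intensity by nucleoplasmic intensity in intact cells. Once both ratios clearly exceed one, she can compare donor lifetimes with and without the acceptor.

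The oocyte failure rests on limited observations, which she can check with a few parallel injections. Longer photon collection, however, cannot put the donor into the complex.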